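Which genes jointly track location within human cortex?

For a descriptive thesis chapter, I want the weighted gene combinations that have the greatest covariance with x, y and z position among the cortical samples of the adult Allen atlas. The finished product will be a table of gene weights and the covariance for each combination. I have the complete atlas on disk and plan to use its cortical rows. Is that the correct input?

Your objective is covariance with position among cortical samples, with no separate map to explain. Partial least squares on the cortical rows optimizes exactly that, so your input is correct.

Keeping the rest of the brain pays off in this atlas when the gradients must go on to explain cortical myelination, aerobic glycolysis or the first principal component of expression. For your chapter, it would optimize covariance over a different set of samples.

Select the cortical rows, center the data, use expression as predictors and coordinates as responses, and tabulate the weights and covariances from that fit.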